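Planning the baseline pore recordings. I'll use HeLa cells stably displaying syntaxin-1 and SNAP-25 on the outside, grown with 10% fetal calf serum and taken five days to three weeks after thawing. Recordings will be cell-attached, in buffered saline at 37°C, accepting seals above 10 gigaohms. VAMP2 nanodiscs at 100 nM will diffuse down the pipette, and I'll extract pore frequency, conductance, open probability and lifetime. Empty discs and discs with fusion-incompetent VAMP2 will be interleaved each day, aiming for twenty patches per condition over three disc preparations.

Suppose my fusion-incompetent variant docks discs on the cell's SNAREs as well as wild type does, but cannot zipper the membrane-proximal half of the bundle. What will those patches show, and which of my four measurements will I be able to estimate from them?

Those patches should be nearly silent, with rare bursts at about the empty-disc rate. I will be able to estimate pore frequency, possibly only as an upper limit, but not conductance, open probability or lifetime.

Pairing of the membrane-distal half of the bundle is enough for docking. Opening a pore needs the membrane-proximal half to zipper and pull the bilayers together, and a disc that is merely docked passes no current. Silent patches still count towards frequency, which is events divided by total recording time. The other three measurements require pores, and the few bursts I collect will be indistinguishable from background channel or seal activity.

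Could unnoticed mycoplasma alter the cell surface enough to matter? It might shift the wild-type rate somewhat, but to change this result it would have to replace the work of zippering, which is implausible. Any added membrane noise would also appear with the interleaved empty discs. I will therefore report the variant's event count and recording time beside those for empty and wild-type discs.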